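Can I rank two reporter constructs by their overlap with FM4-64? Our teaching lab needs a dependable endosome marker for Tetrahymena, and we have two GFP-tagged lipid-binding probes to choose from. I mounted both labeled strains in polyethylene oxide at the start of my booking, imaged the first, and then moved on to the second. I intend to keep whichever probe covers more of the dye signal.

You could discard the better probe simply because its slide waited longer. Mounted Tetrahymena increasingly develop apparent multivesicular phagosomes, particularly in polyethylene oxide, and these collect FM4-64 that you would score as endosomal. Mount each strain just before imaging. With GFP hidden, search each cell's full depth for large, dye-positive bodies enclosing smaller vesicles. Image and score only cells with few or none, using one rule for both probes. The size of the bias is not established, so check by plotting each probe's scores against slide age.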